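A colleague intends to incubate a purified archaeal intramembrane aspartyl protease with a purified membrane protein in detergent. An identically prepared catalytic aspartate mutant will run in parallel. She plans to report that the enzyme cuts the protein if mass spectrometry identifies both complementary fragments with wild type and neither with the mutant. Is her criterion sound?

It is. Aspartate mutants can mislead when cleavage is inferred from a change in protein abundance, since they may also bind a partner poorly, as SPPL2c mutants do with Frey. That inference calls for an inactive variant retaining both aspartates. Her assay, however, detects the two pieces of the cut protein directly. The mutant preparation serves to check for contaminating proteases and spontaneous breakdown, and weaker substrate binding would not undermine that role. She should proceed with these two preparations and report cleavage if her criterion is met.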